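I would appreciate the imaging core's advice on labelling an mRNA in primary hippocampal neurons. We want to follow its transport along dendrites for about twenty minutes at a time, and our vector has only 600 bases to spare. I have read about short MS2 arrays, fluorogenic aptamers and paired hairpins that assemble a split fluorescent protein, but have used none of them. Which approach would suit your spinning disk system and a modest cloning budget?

We would use a short MS2 array. About eight to ten hairpins should fit in your 3′ UTR, depending on spacers. Supply nuclear-localised MCP-HaloTag from a second vector with a weak promoter, and label with JF646 or JFX650.

Start with a 100× objective, 100 to 200 ms exposures and one frame per second at 37°C, checking bleaching over twenty minutes. Granules should be visible, though single molecules may be marginal. Choose dim cells, include a no-hairpin control, and order nonidentical repeats to limit recombination.

Fluorogenic aptamers are worth trying if a second vector is impossible, but are generally harder to track. Split fluorescent proteins lower background but mature slowly and add cloning, so keep them for when free MCP obscures your spots.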